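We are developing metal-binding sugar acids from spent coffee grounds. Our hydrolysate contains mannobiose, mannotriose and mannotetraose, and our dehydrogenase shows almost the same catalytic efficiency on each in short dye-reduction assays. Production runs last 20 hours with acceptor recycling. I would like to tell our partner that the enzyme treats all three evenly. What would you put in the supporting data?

I would include a time course of the hydrolysate itself under production conditions. Sugars that look equivalent separately can be consumed unevenly together, with longer chains going first, although evidence is too sparse to predict that for your enzyme. Quantify every sugar and acid by calibrated chromatography in triplicate runs, sampling well before completion and confirming that each chain length's total is unchanged. Use the fractional conversions f to calculate ln(1 − fA)/ln(1 − fB) for each pair. Claim even treatment only if those values stay near one, with reasonably small uncertainty.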